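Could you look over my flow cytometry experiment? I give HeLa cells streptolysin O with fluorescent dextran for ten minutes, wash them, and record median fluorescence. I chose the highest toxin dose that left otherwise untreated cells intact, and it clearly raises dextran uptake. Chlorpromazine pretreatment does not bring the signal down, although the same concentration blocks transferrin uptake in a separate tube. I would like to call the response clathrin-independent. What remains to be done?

First find out whether cells given both agents stay intact. Your controls test each alone, but together they may injure membranes. Dextran entering through leaks or during repair could then conceal real inhibition. Evidence for this interaction is limited to pneumolysin in glia, so check your own cells.

1. Prepare your current toxin dose and several twofold dilutions. At each, run vehicle, drug, toxin and both.
2. Add propidium iodide during the uptake window. Calculate positive cells divided by total cells before any viability gating, and include detached cells.
3. Keep doses where toxin still stimulates uptake, fewer than about 5% of cells stain, and chlorpromazine adds no damage. If none qualifies, change inhibitors.
4. Divide each group's fluorescence by its time-zero sample. Then compare toxin divided by vehicle with the combination divided by drug alone.

If inhibition appears at low doses and vanishes where staining rises, the higher doses cannot identify the route. Claim independence only if several unrelated, validated perturbations fail across doses in intact cells.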